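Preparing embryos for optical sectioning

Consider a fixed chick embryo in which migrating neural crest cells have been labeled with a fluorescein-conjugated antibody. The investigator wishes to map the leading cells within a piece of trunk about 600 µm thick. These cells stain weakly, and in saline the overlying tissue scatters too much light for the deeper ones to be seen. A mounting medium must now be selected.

The weak label, fluorescein, is a xanthene dye. Iohexol and related iodinated contrast agents dim this family, so the customary medium, RIMS (roughly 80-88% w/v iohexol), buys transparency at the expense of brightness. Lowering the iohexol lessens the loss without abolishing it, while other solutes supply the missing refractive index. OPTIClear combines 32% iohexol, 25% 2,2'-thiodiethanol and 20% N-methylglucamine (all w/v, pH 7-8). The specimen is equilibrated for about six hours at 37 °C and imaged promptly in the same liquid. Evidence in embryos is limited, so brightness should be compared before and after immersion.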